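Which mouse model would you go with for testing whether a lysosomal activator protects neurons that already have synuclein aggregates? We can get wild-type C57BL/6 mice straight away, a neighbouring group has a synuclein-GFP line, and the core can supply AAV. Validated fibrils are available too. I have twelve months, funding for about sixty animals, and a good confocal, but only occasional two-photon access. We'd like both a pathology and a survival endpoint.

I'd use wild-type C57BL/6 mice with fibrils injected into the dorsal striatum. You can start immediately, and nigral inclusions peak at around one to three months, with dopaminergic neuron loss by about six.

- Inject 5 µg of mouse fibrils in 2 to 2.5 µL unilaterally, freshly sonicated to around 50 nm.
- Start dosing at six to eight weeks, after confirming brain exposure and target engagement. Take six mice then to establish existing pathology.
- Allocate sixteen each to fibril plus drug and fibril plus vehicle, and eight each to the matching monomer groups, leaving six for a dosing pilot. Randomise and balance sexes.
- At six months, measure pS129 burden and count nigral neurons by blinded stereology. Use Nissl or NeuN alongside TH, since sick neurons can lose TH without dying.

Expect roughly 30 to 40% loss, so you'll only detect substantial protection. Read the two endpoints together, because rescuing inclusion-bearing neurons could raise inclusion counts.

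Fixed tissue can't distinguish rescue of those neurons from reduced further seeding. The GFP line is better for following individual cells, but only if you can secure at least weekly two-photon sessions. If it's an A53T line, check cell types in a pilot, since late inclusions can be mostly in long-lived astrocytes, which would inflate apparent neuronal survival. AAV-synuclein plus fibrils is my fallback for faster, larger loss, though overexpression adds toxicity and requires a titre pilot.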